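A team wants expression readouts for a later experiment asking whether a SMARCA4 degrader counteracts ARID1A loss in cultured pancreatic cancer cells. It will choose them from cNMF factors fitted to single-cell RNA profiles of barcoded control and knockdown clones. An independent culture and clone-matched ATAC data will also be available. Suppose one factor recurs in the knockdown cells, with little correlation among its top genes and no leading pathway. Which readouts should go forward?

Keep the unannotated factor as a candidate readout alongside the coherent programs, and test it before naming or dropping it.

**1. Why not choose readouts by pathway enrichment?**

In ARID1A-depleted pancreatic cancer cultures, best established for BxPC3, such a factor captures nonrandom differences without marking a shared state. Its usage tracks clone-level ATAC peak entropy, and SMARCA4 degradation lowers both its gene-module score and entropy. An enrichment filter would remove a readout that responds to the very treatment of interest.

**2. How should the candidate be tested?**

Normalize usages to a per-cell sum of one. With each factor's top 20 genes and top 5% of usage-positive cells, compute median cell-cell and gene-gene Pearson correlations across 200 samples of up to 100 cells. Repeat coexpression within usage percentiles 0–25, 25–50, 50–75, 75–95 and 95–100. Among clones with 20 or more cells, Spearman-correlate median usage with median distance to the clone centroid, using 2,000 variable genes and 30 principal components.

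The central step is the null comparison. Shuffle 1,500 variable genes plus the candidate's top 50 independently across cells, refit the same number of factors, and repeat for 30 rounds. Score these factors the same way, leaving clone dispersions as observed. Use P = (1 + null scores at least as extreme)/(1 + all null scores), two-sided for similarity and one-sided for dispersion.

Whether a technical factor would also pass is unsettled. Seek a match in the independent culture by properties as well as genes, and compare usage with ATAC entropy, bearing in mind that depth and mean accessibility contribute to it.

**3. What result is expected, and what goes forward?**

Expect coexpression to remain weak in the highest bin, similarity to fall below the null, and usage to track entropy. Coupling to dispersion will probably be modest, though stronger than the null. With that pattern, carry the factor's gene-module score into the degrader experiment as a continuous readout, and report a decrease as a lower score rather than the loss of a cell type.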